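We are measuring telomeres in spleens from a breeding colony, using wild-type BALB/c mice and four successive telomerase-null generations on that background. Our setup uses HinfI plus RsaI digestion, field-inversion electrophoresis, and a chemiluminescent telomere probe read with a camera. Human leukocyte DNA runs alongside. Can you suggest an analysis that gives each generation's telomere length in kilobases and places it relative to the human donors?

Use the generations to estimate how much of each fragment is subtelomeric. Whatever the detector, migration includes everything out from the last restriction site. That adds roughly 10 kb in mice and only a few in humans, so a generation running beside your donors may have far shorter repeats. The mouse figure comes from C57BL/6 DNA cut with HinfI alone, so your strain and digest need their own calibration.

Quantify the digests fluorometrically and load all generations equally on one gel. Choose an unsaturated exposure within the linear range. Using background-subtracted intensities ODᵢ at lengths Lᵢ, obtain I = ΣODᵢ and M = I/Σ(ODᵢ/Lᵢ) for each mouse lane. Fit M = S + kI. Signal tracks repeat content, making the intercept S the average subtelomeric length.

Check linearity, then rerun the shorter samples on a constant-field 0.7% gel to catch small fragments and confirm S. Report raw M and M − S with its uncertainty. Give the donors their own correction, and use nanopore sequencing for any generation whose mean approaches S.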